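Calibrating a voltage-sensitive dye turns cell fluorescence into millivolts. Potassium is raised in steps, and each voltage is calculated from assumed ion permeabilities. Overstate those for sodium and chloride, and the curve still fits smoothly, but the dye seems too sensitive. An error in what was assumed reappears in what was estimated.

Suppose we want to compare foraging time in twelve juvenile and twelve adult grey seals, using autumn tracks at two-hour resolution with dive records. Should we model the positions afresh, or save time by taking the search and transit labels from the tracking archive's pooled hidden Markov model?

The archive's two categories are assumed, like the permeabilities, and the budgets inherit any error, like the sensitivity. Broad searching gets partly counted as transit, so whichever age group searches more widely may seem to forage less. A dye calibration can be rescaled, but this bias varies by animal, so model afresh.

1. Assign non-diving intervals and gaps over six hours to known states.
2. Fit pooled models with two movement states and with three (focused search, broad search, transit), each from about 25 starts.
3. Map both, keeping three if transit becomes confined to fast, directed movement.
4. Report each seal's focused, broad and total search, and check whether the age difference persists.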